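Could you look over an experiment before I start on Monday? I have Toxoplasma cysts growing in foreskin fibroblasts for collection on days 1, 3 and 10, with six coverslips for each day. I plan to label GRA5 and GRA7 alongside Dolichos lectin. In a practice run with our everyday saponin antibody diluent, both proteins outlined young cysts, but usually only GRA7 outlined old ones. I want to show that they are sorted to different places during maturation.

First rule out your diluent. Prolonged saponin can remove GRA5 from mature cysts while leaving GRA7, imitating differential sorting.

At each age, give two fixed coverslips 0.01% saponin for 10 minutes, then omit detergent from everything, including washes. The lectin will miss young walls on these, so keep two others in 0.01% saponin throughout for day-3 walls, and two in 0.2% Triton X-100 for day-1 walls.

Identify cysts by transmitted light and a bradyzoite marker. If briefly treated old cysts retain their GRA5 outline, the apparent sorting was probably extraction.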